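Tau protein can turn up in mouse neurons just beyond a pathway engineered to make a damaging amount of it. This looks like protein spread, but dying nerve endings may be spilling the gene carrier itself, so that their neighbours make their own tau.

Now take cultured rat sensory neurons. A fragment that dislodges the scaffold protein AKAP9 is used to ask whether axon regrowth needs that scaffold. Over several days it also reduces survival, and dying neurons get scored as failing to regrow. In both cases, injury can supply the very result being sought.

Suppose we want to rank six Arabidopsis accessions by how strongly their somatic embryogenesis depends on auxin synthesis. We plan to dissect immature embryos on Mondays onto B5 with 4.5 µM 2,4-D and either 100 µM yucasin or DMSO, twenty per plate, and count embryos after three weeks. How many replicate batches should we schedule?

Before counting batches, ask what else could empty a plate. Our explants, like those axonless neurons, produce nothing if they die. Damage here would erase a signal, where with tau it may add one, but replication cures neither. All six accessions could look completely dependent.

Fresh explants plated directly on yucasin can indeed all die. The evidence comes from one laboratory and the reason is unknown, but a day's delay allows survival. So plate without inhibitor on Monday, and move both groups on Tuesday, to yucasin or 0.1% DMSO. Confirm survival in each accession before accepting any zero, and use the variation among living pilot cultures to set your replicate number.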